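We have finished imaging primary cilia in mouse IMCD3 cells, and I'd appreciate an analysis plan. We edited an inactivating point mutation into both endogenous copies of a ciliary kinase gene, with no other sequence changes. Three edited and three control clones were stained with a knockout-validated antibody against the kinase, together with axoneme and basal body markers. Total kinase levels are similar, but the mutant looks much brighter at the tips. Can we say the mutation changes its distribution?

The usual approach is to compare tip enrichment between genotypes and attribute the difference to the mutation. Its weakness appears with fluorescent fusions, especially overproduced ones, where a self-associating tag may retain only the locally concentrated mutant. Such experiments need repeating with an unrelated monomeric tag. Your kinase is untagged and expressed from its own locus, so that cause is absent and you can use the ordinary comparison.

Code the images to hide genotype, and use unsaturated images taken at identical settings. Trace each cilium in the axoneme channel, starting from the basal body. Define the tip and shaft by one rule throughout, measure their mean kinase intensities, and calculate (tip − background)/(shaft − background). An evenly stained cilium will score about one.

Average within each clone and compare genotypes with clones as the replicates. If the increase clearly exceeds variation among clones, report that the mutation enriches the kinase at ciliary tips. You can then move directly to asking whether delivery, retention or retrieval has changed.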